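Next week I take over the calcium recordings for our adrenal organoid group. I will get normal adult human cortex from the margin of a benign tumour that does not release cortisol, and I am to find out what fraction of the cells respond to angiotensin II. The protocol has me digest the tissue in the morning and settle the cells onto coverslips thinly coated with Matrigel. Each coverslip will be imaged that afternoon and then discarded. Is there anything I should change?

Each cell will be measured on the day of isolation, on the very coverslip where it lands. That settles my question about the coating.

Matrigel causes trouble when someone embeds adult human adrenocortical cells to expand them as organoids: they grow adherently, and most are lost at passaging. The reason might be too little stem cell proliferation, or poor recovery of attached cells. Neither would affect my recordings, as I need no cell divisions and will never lift the cells off again. Attachment is exactly what I want, because it holds them still while solutions flow past.

So I will digest with collagenase, filter, and let the cells settle on the coated glass. I will load the calcium indicator, wash, and record a baseline before applying angiotensin II, finishing with high potassium as the usual positive control. For each coverslip, I will divide the number of responding cells by the number of viable cells recorded. The protocol stays as written, and I will prepare the Matrigel-coated coverslips for that morning.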